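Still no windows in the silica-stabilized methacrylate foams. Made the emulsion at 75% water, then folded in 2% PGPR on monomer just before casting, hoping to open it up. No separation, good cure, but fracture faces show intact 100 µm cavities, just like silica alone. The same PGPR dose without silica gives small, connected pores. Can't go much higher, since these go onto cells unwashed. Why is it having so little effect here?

Most likely the PGPR arrives too late. Silica has already fixed the droplet size and formed practically irreversible shells, which keep the films from thinning and opening during cure. Folding creates almost no new interface and distributes viscous PGPR poorly. The silica may also adsorb PGPR, leaving much less than 2% free.

I would emulsify two thirds of the water with silica alone, add the same PGPR dose dissolved in a little reserved monomer, then mix in the last third by your usual emulsifying method. The idea is that most of the silica is already anchored, while the remaining water creates fresh interface for the PGPR. Adding it before any water can prevent a stable emulsion, probably by changing how the particles are wetted.

This timing doesn't work in every system, so check it alongside a batch with PGPR added after all the water and remixed at full emulsifying speed for one to two minutes. Also make one with PGPR in from the start, and repeat the first batch with half the silica. Expect smaller cavities as they open.

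If remixing or earlier addition works, the problem was probably access to the interface. If only the low-silica batch opens, adsorption or excess particle coverage is the likelier limit, so keep lowering the silica at fixed PGPR. Screen cut discs by drawing ethanol through under gentle suction, then confirm by SEM.

Should all four stay closed, raise the water to 80 to 85% to thin the films. The fallback is PGPR alone, stirred more gently for larger pores. Since even 2% can leach, as can residual monomer, test a medium extract of the opened foam on your cells first. Check attachment on the unwashed foam too, since PGPR can hinder it.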